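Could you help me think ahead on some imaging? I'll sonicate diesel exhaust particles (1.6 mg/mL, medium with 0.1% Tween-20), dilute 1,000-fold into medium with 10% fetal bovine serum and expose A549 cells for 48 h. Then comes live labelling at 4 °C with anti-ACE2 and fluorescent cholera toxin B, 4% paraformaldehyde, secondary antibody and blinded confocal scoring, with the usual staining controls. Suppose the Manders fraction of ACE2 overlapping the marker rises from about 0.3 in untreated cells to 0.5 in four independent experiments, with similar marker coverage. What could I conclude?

The first thing I'd weigh is the Tween-20, since detergent can rearrange membranes and your untreated cells don't receive it. After dilution it is 0.0001%, roughly 1 µg/mL or 0.8 µM, against a critical micelle concentration of around 50–60 µM. Monomers can still enter membranes, but the serum supplies roughly 30–40 µM albumin, plus lipoproteins, to compete for them. That binding capacity won't run out, and hydrolysis over 48 h should lower the exposure further. I'd expect to need tens of times more detergent before it became a good explanation for your shift. A vehicle well would confirm this cheaply.

Next is rearrangement during labelling. Cholera toxin B binds up to five GM1 molecules and the primary antibody is bivalent, so both can cluster their targets within minutes, even in the cold. However, 4 °C largely stops endocytosis, and adding the secondary after fixation limits the strongest source of patching. Both groups get the same treatment, so labelling could influence the absolute overlap but is unlikely to create the difference.

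The real limit is scale. Rafts are roughly 10–200 nm across, while confocal resolution is about 250 nm laterally and 600 nm or more axially, so overlap means sharing a patch of membrane. Chance overlap tracks marker coverage, which would have to grow by roughly two-thirds to take you from 0.3 to 0.5. Your similar coverage argues against that.

You could conclude that exposure reproducibly increases the share of surface ACE2 signal in cholera toxin B-binding regions, from about 30% to 50%, and that the particles are very likely responsible. This is consistent with redistribution towards GM1-rich, raft-like membrane. It doesn't by itself establish residence in individual rafts, more total ACE2 or greater viral entry.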